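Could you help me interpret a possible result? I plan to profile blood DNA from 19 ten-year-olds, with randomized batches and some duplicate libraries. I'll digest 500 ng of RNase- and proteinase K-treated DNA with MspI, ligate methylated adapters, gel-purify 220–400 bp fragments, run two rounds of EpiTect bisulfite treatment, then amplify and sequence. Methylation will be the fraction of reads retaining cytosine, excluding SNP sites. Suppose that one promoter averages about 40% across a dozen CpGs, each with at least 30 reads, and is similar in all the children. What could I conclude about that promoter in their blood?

Let's follow one promoter molecule. It is stripped of protein, cut, ligated and gel-purified, and none of those steps or the waits between them changes its original methyl marks. In hot bisulfite, its strands separate and its unmethylated cytosines begin reacting. If a stretch snaps back into a duplex, those cytosines are sheltered, and we could mistake them for methylated ones.

Could that give us 40%? An unmethylated promoter would need to escape conversion four times in ten, across a dozen sites, in every child. Our molecule is short and clean, and it faces repeated denaturation over two treatments. We'd expect roughly 1% escape or less, far too little to matter, and the non-CpG cytosines in these same reads let us confirm that.

Now our molecule is amplified and counted alongside copies from neutrophils, lymphocytes and monocytes. At each CpG it was either marked or unmarked, so 40% describes the pool. We could get that from heavy methylation in some cell types, methylation mostly on one allele, or scattered marks on most copies.

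So we can conclude that this promoter really is partially methylated in these children's blood, with about 40% of copies marked at an average CpG. We can't infer that 40% of cells have silenced the gene. Individual reads can show us whether the marks cluster on the same molecules, while sorted cells or nearby heterozygous variants would distinguish cell-type from allelic patterns.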